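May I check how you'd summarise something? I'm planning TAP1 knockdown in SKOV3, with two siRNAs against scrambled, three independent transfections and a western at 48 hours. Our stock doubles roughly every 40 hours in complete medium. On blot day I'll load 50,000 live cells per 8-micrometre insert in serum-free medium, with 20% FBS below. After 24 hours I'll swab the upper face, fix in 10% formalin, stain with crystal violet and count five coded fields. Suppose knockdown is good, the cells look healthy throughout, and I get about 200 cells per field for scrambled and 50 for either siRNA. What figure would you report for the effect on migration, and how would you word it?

Fifty against 200 is 25% of control, a fourfold difference. Before calling that migration, I'd ask whether slower growth after knockdown could account for it. You load equal numbers of live cells, so any growth difference over the first 48 hours is reset, and only the 24 hours in the insert matter. With a 40-hour doubling time, scrambled cells could increase roughly 1.5-fold at most, and probably less since they start without serum. Even if the knockdown cells stopped dividing altogether, you would be comparing about 130 with 50, still a reduction of roughly 60%. Growth can't explain a gap that large, and healthy-looking cells argue against substantial death. Agreement between two siRNAs also supports TAP1 as the cause.

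I'd average the five fields per insert, express each siRNA relative to its matched scrambled control, and give the mean and SD across the three transfections. Then I'd write: "TAP1 knockdown with either of two siRNAs reduced SKOV3 transwell migration towards serum by approximately 75% (about 50 versus 200 cells per field at 24 hours; three independent transfections)."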